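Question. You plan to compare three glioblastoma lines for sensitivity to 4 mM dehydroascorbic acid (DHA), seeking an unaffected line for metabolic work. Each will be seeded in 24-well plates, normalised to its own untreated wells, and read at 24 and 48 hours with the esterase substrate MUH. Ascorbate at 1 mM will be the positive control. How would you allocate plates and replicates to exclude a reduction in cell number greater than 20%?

Model answer. Baseline brightness may differ between lines, but normalising each to its own controls removes that concern.

More consequential is that the treatment acts on the system that generates the reading. If it changes the signal obtained per unit of material, every replicate inherits the same bias. In Raman measurements of liquid crystals, the field that rotates the molecules also shifts the microscope's focus, and repetition cannot separate the two contributions.

Here DHA might raise esterase activity per cell, offsetting a fall in number. Although that mechanism is untested, the discrepancy is real: glioblastoma cells can give nearly unchanged MUH fluorescence when sulforhodamine B (SRB) protein staining is reduced by up to half. More replicates could simply tighten the confidence interval around a false finding of resistance. Ascorbate would give no warning, since the assays agree on it.

Allocate a separate plate to each time point, because the wells must be fixed. Read MUH, wash, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain the same wells with SRB. Reserve parallel wells for counts, ideally imaged from before dosing. Set the number of independent repeats from the variability of SRB and counts in a pilot, and accept a line only if both exclude a 20% reduction.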